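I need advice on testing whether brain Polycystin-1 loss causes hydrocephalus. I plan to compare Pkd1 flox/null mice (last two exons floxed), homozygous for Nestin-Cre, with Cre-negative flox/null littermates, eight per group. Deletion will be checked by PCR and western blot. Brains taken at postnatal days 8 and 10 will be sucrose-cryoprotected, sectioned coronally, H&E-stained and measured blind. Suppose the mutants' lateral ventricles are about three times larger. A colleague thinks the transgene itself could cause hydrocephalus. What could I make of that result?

Your groups differ in two ways: the mutants lose Pkd1 in the brain, and they carry two copies of Nestin-Cre while the controls carry none. For your colleague to be right, the transgene would have to disturb brain development independently of the floxed allele, and at this dose that is a realistic possibility. High Cre levels can damage DNA at cryptic loxP-like sites in dividing neural progenitors, thinning the cortex and enlarging the ventricles. Homozygosity also disrupts the insertion site on both chromosomes. How much this matters varies between lines, but it pushes in the same direction as your hypothesis and could be large by postnatal day 8.

PCR and western blotting will confirm deletion, and blind measurement of eight mice per group should readily establish a threefold difference. None of these identifies its cause.

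The decisive control is homozygous Nestin-Cre mice with an unfloxed, functional Pkd1 allele, ideally +/null on the same background, examined at the same ages. Better still, use hemizygous Cre and compare flox/null mice with Cre-positive +/null littermates. One Cre copy is normally sufficient for deletion. Enlargement confined to the flox/null animals would then implicate Polycystin-1.

As planned, the result would show that your mutants have enlarged ventricles, consistent with hydrocephalus, but you could not attribute that to Polycystin-1 loss without controls matched for Cre dose.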